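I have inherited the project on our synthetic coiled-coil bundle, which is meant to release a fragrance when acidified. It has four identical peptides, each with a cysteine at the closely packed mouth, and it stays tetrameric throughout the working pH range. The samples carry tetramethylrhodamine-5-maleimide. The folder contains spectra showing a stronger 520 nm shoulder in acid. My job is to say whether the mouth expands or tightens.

I can't get direction from that shoulder. These barely tethered dyes might stack better once an expanding mouth lets them turn. That isn't established here, so I'll calibrate the band against known states.

For spacing, I need fluorescence anisotropy across pH at roughly 0.05 and 0.5 dye per peptide. Energy hopping between neighbors lowers anisotropy, so a rise at heavy labeling, with the sparse sample flat, would mean expansion. I'll also need constant lifetimes across both samples and all pH values, or I could be mistaking quenching for movement.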